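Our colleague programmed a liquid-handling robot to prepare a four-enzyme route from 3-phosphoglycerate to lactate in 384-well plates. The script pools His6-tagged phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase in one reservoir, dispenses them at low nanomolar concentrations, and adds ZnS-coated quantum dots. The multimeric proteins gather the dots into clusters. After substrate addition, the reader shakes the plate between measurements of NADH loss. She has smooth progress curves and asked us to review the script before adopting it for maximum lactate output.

The most important change is to give each enzyme its own reservoir. These proteins attach quickly and firmly, so the dispensing sequence probably determines their neighbors, although that structure is unconfirmed. Pathway order tends to give the highest flux, pooling less, and reverse order the least. Findings differ among laboratories, so the revised plate should test the benefit.

1. Dispense buffer and dots first.
2. Add mutase, mix gently, and pause 10 minutes. Repeat for enolase, then pyruvate kinase, then lactate dehydrogenase.
3. In other wells, deliver one quarter of the dots before each enzyme, pausing 10 minutes between additions. This can improve flux further, presumably because new surface captures more protein.
4. Include pooled and dot-free controls at identical enzyme concentrations, with everything in triplicate.
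5. Apply the same final incubation, add substrate and cofactors, and read with shaking disabled, since agitation reduces the benefit. Keep the fastest preparation.
6. Titrate dots at fixed enzyme levels, which can change output severalfold. Then choose enzyme ratios by simulating the pathway with constants measured on the dots, because binding can alter activity.
7. Extrapolate the linear portion of each product curve to the time axis to estimate the lag. Without channeling, expect τ = Σ Km,j/(Vj − v0). Here v0 is the mutase rate, and Km,j and Vj are each downstream enzyme's Michaelis constant and maximum rate. Every Vj must exceed v0.
8. Check that the lag is shorter than predicted and that flux resists a free enzyme competing for an intermediate. Enzymes loaded on separate dots and pooled just before reading should be slower.

She should look for gains mainly at early times and low enzyme concentrations. If a step with little driving force stalls because its substrate stays far below Km, she should split the pathway there, purify that intermediate, and feed it concentrated to a second set of clusters.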